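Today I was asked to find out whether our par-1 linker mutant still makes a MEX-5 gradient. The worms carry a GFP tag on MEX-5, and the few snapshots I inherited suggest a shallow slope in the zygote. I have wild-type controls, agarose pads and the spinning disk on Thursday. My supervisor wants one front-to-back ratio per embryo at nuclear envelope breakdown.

Most people would mount the youngest zygotes and wait. But mine would then establish polarity squashed, which can make a weak mutant inconsistent while controls look fine.

I'll let them polarize in the worm instead. For both strains, I'll look in DIC right after lowering the coverslip and take only those whose maternal pronucleus is already traveling or has arrived. Two pronuclei sitting apart won't do. If nothing qualifies, I'll cut more worms. The evidence is just one allele, so I'll compare a separate early-mounted batch for mean and spread.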